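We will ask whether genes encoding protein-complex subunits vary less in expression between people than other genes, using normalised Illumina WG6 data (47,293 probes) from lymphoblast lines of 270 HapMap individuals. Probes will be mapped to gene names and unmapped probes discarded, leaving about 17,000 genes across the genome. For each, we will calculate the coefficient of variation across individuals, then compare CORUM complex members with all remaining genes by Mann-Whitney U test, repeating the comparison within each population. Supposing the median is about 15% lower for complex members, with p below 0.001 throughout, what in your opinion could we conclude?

You could conclude that complex members have a lower measured coefficient of variation on this array, but not yet that their expression is more tightly controlled. The comparison is confounded by expression level.

CORUM is rich in abundant housekeeping proteins, such as ribosome, proteasome and spliceosome subunits. The remaining genes include thousands that are weakly expressed or silent in lymphoblasts, and discarding unmapped probes does not remove them. Their variation largely reflects array background.

This imbalance is big enough to matter because the coefficient divides by the mean. For illustration, two genes with the same standard deviation and mean log2 intensities of 8 and 9.4 differ in coefficient by about 15%, which is your entire effect. Silent probes can also sit very steadily at background and mask a real difference, so the net bias depends on the scale and background correction.

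The small p value offers no protection, since thousands of genes make even a slight systematic bias significant. Agreement between populations does not help either, because each has essentially the same abundant and silent genes.

Keep only genes reliably detected above background, plot the standard deviation of log expression against its mean, and compare complex members with non-members matched for mean expression. A difference that survives within each population would support the claim that subunits vary less between people than comparably expressed genes in these cells.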